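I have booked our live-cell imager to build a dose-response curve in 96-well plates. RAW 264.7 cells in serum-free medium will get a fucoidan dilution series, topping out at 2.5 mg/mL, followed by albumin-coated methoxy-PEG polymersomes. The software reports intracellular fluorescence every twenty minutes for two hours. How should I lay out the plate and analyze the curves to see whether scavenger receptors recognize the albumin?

Split the plate between coated and uncoated polymersomes, and run the whole dilution series on both. At saturation, fucoidan can drive more uncoated particles into these cells. Your coated curve may thus blend stimulation with inhibition and look flat despite real blockade.

Wash away growth serum, pretreat for 30 minutes, and include vehicle wells and particle-free wells at every dose. Take two hours as the primary endpoint. After background subtraction, divide each dose's median by the vehicle median for the same particle. Repeat on separate days, overlay the two curves, and test whether coating changes the fucoidan effect on log intensity.

Look hardest at the top doses, since inhibition may appear only there. An uncoated curve that climbs while the coated one drops supports albumin recognition. A level coated curve beneath a climbing one suggests masked blockade, while curves that climb together give no evidence of recognition.

The stimulation is poorly characterized, so let your uncoated wells define it at each dose. Verify viability and surface SR-A1, then confirm any hit with a blocking antibody.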